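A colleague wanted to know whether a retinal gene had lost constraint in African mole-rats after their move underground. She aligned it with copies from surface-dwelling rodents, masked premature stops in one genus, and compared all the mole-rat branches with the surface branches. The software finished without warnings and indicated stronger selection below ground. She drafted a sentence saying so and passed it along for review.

Premature stops sit badly with a claim of stronger selection. Her comparison fitted one intensity parameter, K, so some mole-rats could have driven it above 1 while fellow burrowers were significantly relaxed. The sentence should wait. After checking the alignment, she should divide the clade at its deepest well-supported splits, avoiding tiny groups, and run RELAX on each, including internal branches. Every run needs the same designated surface reference, with other mole-rats unlabelled, and the p-values need multiple-test correction. If the directions conflict, each lineage gets its own conclusion.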